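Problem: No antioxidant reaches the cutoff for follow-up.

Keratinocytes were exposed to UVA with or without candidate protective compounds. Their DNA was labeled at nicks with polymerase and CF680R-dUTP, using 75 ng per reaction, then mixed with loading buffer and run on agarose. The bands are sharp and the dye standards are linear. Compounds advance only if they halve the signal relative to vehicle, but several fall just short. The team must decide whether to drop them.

Possible cause: The bands include fluorescence from dye-stock impurities that move with genomic DNA. Neither sharp bands nor linear standards rule this out. Added background hides protection: if it equals the vehicle's true signal, a real halving appears as a drop of only a quarter.

Remedy: Postpone the decision and regard the existing intensities as upper bounds on incorporation. Repeat the labeling, and process all stopped reactions through P30 gel-filtration spin columns ahead of loading. The resin holds back small molecules and lets DNA pass.

Verification: Set up a control without DNA and another without polymerase, each with the usual quantity of dye, and examine both with and without purification. The first detects comigrating material, and the second also detects material adhering to DNA. If either remains clearly visible after the column, purify once more.

Decision: Determine DNA mass after purification, then calculate dye per microgram as (sample − no-polymerase control) / (in-gel standard slope × micrograms in the band). Confirm proportionality with blends of exposed and unexposed DNA at a fixed total mass. Apply the cutoff to these new values.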